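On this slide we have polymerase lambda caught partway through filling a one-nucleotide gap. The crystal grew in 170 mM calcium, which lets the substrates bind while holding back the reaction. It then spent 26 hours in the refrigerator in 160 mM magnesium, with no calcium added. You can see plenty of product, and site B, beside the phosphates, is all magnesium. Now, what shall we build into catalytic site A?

Most people would try magnesium. Yet site A can still be about three-quarters calcium. Site B exchanges separately, and product piles up all day, so neither tells you what occupied A at freezing. Start with 0.7 calcium and 0.3 magnesium. Refine those independently of site B and product, keeping their sum at most one and their B-factors near those of the surrounding oxygens. The evidence for that ratio is slim, so vary your start and look for calcium's extra electrons and anomalous peak.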